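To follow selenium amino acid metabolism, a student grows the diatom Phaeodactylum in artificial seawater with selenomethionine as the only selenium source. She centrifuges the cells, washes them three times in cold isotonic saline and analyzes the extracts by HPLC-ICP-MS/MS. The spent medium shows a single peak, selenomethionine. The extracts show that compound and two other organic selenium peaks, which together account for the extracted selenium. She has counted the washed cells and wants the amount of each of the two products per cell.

Any peak in an extract is the sum of three contributions:

measured amount = amount inside cells + amount in trapped medium + amount adsorbed from the medium.

When cells are grown on selenite, the last two terms inflate the selenite peak. Saline dilutes the trapped portion but can leave the adsorbed portion, which is why such cells are given three centrifugal washes containing 25 mM phosphate.

Here the cells were fed selenomethionine, and neither the medium nor the extracts show selenite. Phosphate therefore has no selenite to displace. The two products are also undetected in the medium, so their external terms are negligible, and the measured amount can be taken as the cellular amount. Her ordinary saline washes are appropriate.

She should convert each product's peak area to a selenium concentration C using her calibration, and subtract the procedural blank C₀. With extract volume V and N cells extracted,

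selenium in that product per cell = (C − C₀) × V/N.

She can then report the mean and spread across replicate cultures as extractable selenium per cell.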